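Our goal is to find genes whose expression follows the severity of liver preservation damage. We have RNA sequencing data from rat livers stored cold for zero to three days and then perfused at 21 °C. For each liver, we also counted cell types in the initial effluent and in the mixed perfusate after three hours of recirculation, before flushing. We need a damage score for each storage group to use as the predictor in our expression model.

Take the predictor from the three-hour recirculated perfusate. Compute S = 100 × intact hepatocytes / all nucleated cells for each liver, then average within storage groups.

This choice follows from how cells reach the tube. A sample's hepatocyte count equals the total shed intact multiplied by the fraction captured during collection. With moderate injury, a substantial fraction appears immediately. With severe injury, little does, and most arrives later. The initial share can thus rise and then fall severalfold as damage worsens, while the recirculated share includes the delayed cells and keeps rising.

Now consider a gene's fitted slope, cov(S, expression) / var(S). Between moderate and severe groups, using the initial share can reverse the difference in S while leaving expression unchanged. A gene induced by damage could then appear unrelated or even suppressed.

Before fitting, check that S increases with aspartate aminotransferase, and inspect absolute counts, since declining leukocyte release also raises the share. The score rests on little evidence, so interpret the slopes as exploratory trends across groups.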